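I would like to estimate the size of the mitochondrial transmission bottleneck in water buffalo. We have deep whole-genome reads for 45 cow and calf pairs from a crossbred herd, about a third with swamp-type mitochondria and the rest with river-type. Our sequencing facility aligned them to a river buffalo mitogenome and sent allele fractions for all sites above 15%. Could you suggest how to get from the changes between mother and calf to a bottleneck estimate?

Your swamp-type pairs were aligned to a river-type reference. Expect them to carry extra, false heteroplasmies despite the depth and cutoff. Artifacts shared by cow and calf would mimic stable transmission and make the bottleneck look too wide.

Confirm lineages with a coding-region tree, then choose a complete, good-quality reference near each root. Map everyone to both separately, with the same settings, to measure the bias. Call and filter sites afresh from each pair's own lineage alignment, and fit the variance in mother-to-calf changes only from those new allele fractions.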